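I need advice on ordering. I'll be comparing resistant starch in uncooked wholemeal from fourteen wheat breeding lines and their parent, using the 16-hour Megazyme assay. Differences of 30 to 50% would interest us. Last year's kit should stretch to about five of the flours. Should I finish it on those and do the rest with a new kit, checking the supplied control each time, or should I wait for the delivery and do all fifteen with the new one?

The usual practice is to finish the old kit and trust the control to link it to the next, but the control can pass while the flours shift. Changing nothing except the pancreatic α-amylase lot can double the value for uncooked wheat wholemeal, despite equal activity on the labels. Kit controls, and even purified high-amylose bread wheat starch, can read much as before. Such a shift would be larger than the differences you are seeking and could make you select the wrong lines.

Your second option is the better one, and I would do it this way.

1. Order enough for all fifteen flours, including replicates, controls and repeats. If that takes several boxes, ask for a single amylase lot and check the bottles on arrival.
2. Record that lot against every result. Sharing it makes the lines comparable, although it does not prove that their absolute values are accurate.
3. Mix a generous stock of parent wholemeal to serve as a reference, and run it beside the kit controls every time.
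4. Assay the lines in random order and compare each with the parent.
5. Before bringing in any figures from a different lot, run well-mixed samples of each kind of wholemeal concerned and one kit control in triplicate with both lots, with all else fixed. If only flour shifts, the control is blind to the lot effect. If the control shifts as well, suspect enzyme strength or preparation. Pool only when neither shifts within the precision of your test.
6. If you want to publish an exact fold increase for your best line, measure it and the parent with two lots, and claim only what both support.

Keep the remains of last year's kit for those cross-checks, wait for the delivery and run all fifteen flours with the new lot.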